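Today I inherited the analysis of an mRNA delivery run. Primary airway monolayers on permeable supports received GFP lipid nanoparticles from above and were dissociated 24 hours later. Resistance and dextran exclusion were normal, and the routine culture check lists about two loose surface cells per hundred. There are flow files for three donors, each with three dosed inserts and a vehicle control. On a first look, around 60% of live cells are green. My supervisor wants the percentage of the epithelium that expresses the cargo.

Is there any reason to distrust flow here? It misleads when positives are rare, around 1% or fewer, because unpolarized cells lying on a sealed sheet can then account for most of them. In that case I would need confocal side views to place each positive within or above the monolayer.

Here, though, about sixty cells in a hundred are green and only about two lie on the surface. Even if both were positive, the sheet would still be at 58 out of 98, or roughly 59%. That changes nothing we would conclude, so I will do the ordinary flow analysis.

1. I will plot signal against acquisition time for each file and remove any stretches affected by clogs or bubbles.
2. I will gate cells away from debris on forward and side scatter, then select singlets by pulse area against height.
3. I will exclude dead cells with the viability dye, checking that viability and recovery are similar in dosed and vehicle samples.
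4. I will set the GFP threshold on each donor's vehicle control, since autofluorescence varies between donors, and apply it unchanged to that donor's dosed inserts.
5. For each insert, I will calculate 100 × GFP-positive live singlets / all live singlets. I will also record the median fluorescence of the positives.
6. I will average the three inserts within each donor, then report the three donor values with their mean and standard deviation. The donors are the biological replicates.

My supervisor will get that percentage, described as cells expressing GFP 24 hours after apical dosing, along with a gating figure and the barrier readings. The existing files are enough to finish the job.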